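To learn which amino acids grip an enzyme's iron-sulfur cluster, biochemists swap them out singly. A real contact can seem dispensable, probably because the generous iron and sulfur used to rebuild the cluster compensate for a loosened grip.

Brain mappers, meanwhile, use a genetic lock to restrict a tracer's entry to selected neurons. Traces of its receptor apparently get made in neighbouring cells, which light up and pass for connected partners. In both trades, a supposed zero is large enough to mislead.

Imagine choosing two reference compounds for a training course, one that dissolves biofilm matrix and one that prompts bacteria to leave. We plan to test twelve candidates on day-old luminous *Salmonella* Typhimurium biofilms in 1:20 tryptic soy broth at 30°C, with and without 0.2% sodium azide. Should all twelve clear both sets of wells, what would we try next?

A sorting test fails if its disabled condition still functions, since the remnant can produce the ordinary outcome. Azide is the loosened grip or leaky lock here. At preservative strength it probably leaves bacteria able to depart, so a candidate could masquerade as a matrix dissolver.

Before ordering more candidates, raise the dose. Quieting these biofilms takes about 6% (w/v) for 2 hours, enough to demand a fume hood and strict separation from acids. Watch their glow over time across 0.5–10%, and retest in the lowest concentration that keeps them dark. Azide alone should leave the film intact, and a compound that prompts departure should stall, then work again once the azide is rinsed away.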